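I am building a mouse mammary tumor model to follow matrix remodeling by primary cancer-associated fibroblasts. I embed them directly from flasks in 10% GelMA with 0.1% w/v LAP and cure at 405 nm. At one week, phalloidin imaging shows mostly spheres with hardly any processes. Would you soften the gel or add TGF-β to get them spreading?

Softening the matrix or adding an activator is the usual response, but both assume that the cells are alive. LAP with light can kill pancreatic stellate cells at seemingly mild doses, probably through radicals. Mammary fibroblasts may share this weakness, although that needs checking.

Begin with a live/dead stain. If many are dead, expose gel-free cells to LAP, light, both or neither. Damage confined to the combination implicates the curing chemistry.

Then try incubating the fibroblasts in medium with 5 mM pH-neutral N-acetylcysteine for the last two hours before harvest, at 37 °C. Rinse three times in PBS, detach, embed and cure promptly. This supports their antioxidant defenses while keeping scavenger out of the gel, where it could obstruct crosslinking.

Also try a tenth of your present LAP, 0.1 mg/mL, with 660 mJ/cm², provided the stiffness remains adequate. Run each formulation with and without pretreatment, and judge survival and branching at one week. Expect some losses regardless. Revisit softness or TGF-β if demonstrably living cells still stay round.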